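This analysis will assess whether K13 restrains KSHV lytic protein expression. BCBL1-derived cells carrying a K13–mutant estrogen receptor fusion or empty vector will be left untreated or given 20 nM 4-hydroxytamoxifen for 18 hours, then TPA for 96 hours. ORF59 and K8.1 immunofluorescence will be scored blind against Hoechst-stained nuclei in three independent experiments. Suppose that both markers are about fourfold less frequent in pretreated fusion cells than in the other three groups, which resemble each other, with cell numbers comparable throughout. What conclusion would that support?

The four groups separate the effect of activating K13 from the effects of the drug and the construct. One possible concern is that 4-hydroxytamoxifen itself blunts induction, since tamoxifen compounds can inhibit protein kinase C, the target of TPA. That generally requires micromolar concentrations, far above 20 nM, and the treated vector cells respond normally. Likewise, a leaky fusion or a poorly inducible cell line would lower the untreated fusion group, which instead matches the controls.

Selective loss of reactivating cells also deserves consideration over 96 hours. To explain the result, activated K13 would have to remove about three quarters of the cells that would otherwise stain. Comparable cell numbers argue against this, although they are less informative if only a small minority reactivates. K13 is also an NF-κB activator that generally promotes survival, making such killing unlikely. The equal reduction in an early protein, ORF59, and a late one, K8.1, is more simply explained by fewer cells progressing into the lytic programme.

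The result would therefore support the conclusion that activated K13 restrains TPA-induced lytic protein expression in these BCBL1-derived cells, reducing the frequency of positive cells about fourfold at 96 hours. The pattern is consistent with a block at or before early gene expression. It does not by itself establish the mechanism or the strength of restraint exerted by endogenous K13.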